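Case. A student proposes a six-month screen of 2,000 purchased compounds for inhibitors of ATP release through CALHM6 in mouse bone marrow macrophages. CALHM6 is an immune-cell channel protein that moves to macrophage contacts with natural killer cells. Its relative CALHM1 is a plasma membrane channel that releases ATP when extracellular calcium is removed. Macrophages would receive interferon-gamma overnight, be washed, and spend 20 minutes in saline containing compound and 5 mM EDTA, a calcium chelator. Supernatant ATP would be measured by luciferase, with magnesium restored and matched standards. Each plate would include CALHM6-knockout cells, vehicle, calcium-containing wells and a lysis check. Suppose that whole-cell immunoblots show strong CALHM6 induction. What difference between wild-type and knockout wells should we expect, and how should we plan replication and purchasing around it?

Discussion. The calcium-removal assay works for CALHM1 because that channel sits in the plasma membrane, senses the bath and releases ATP into it. The same must hold for CALHM6 in macrophages cultured alone. Its movement to natural killer cell contacts raises the question of where it resides beforehand. It could gather from elsewhere on the surface, but it could well be delivered from an intracellular compartment, and these wells contain no natural killer cells to trigger delivery. An internal channel would neither sense external EDTA nor release ATP into the supernatant. Strong induction on a whole-cell blot does not distinguish these locations, and family membership does not guarantee opening in low calcium either.

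Other explanations for a failed assay are less troubling. Restored magnesium and matched standards cover EDTA interference with luciferase, and the lysis check covers damaged cells. Removing divalent ions can also open other routes, notably connexin hemichannels, so a convincing EDTA-dependent signal may appear in both genotypes. Knockout wells would expose this, but if they first run on screening plates, the library will already have been bought.

The best expectation is therefore little or no difference between wild-type and knockout wells, even if both release more ATP than calcium-containing wells. This is likely rather than certain, since intracellular retention is an inference. There is no basis yet for a power calculation using a CALHM1-sized effect, and extra replicates cannot rescue an absent signal.

Purchasing should wait for a compound-free pilot of the exact protocol, using three independent marrow preparations per genotype, with and without calcium. Surface biotinylation of parallel induced cells would show whether a null result reflects a channel that never reaches the surface. Only a reproducible knockout-sensitive signal, large enough to reveal partial inhibition in single wells, justifies ordering the compounds, with replication set from its measured variance. Otherwise the screen should not proceed in this format.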